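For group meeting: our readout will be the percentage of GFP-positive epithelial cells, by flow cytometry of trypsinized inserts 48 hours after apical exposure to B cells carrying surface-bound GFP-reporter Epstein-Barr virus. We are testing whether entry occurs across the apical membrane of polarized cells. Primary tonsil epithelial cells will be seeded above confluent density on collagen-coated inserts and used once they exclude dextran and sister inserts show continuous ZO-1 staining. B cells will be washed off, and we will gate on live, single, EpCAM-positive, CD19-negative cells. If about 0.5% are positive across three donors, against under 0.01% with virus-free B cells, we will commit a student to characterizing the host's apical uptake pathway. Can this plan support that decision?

The decision requires GFP to identify cells that virus entered through a polarized apical membrane. The virus begins on B cells in the upper chamber, and those cells could themselves become fluorescent. Washing and gating on single, EpCAM-positive, CD19-negative events should largely remove them and their conjugates. The virus-free control covers autofluorescence. Counting is also adequate, since 0.5% of 100,000 cells is 500 events, against fewer than ten in the control.

The remaining issue is which membrane the virus meets. B cells settle on whatever is exposed. Seeding primary cells above confluent density can leave some epithelial cells sitting on top of the layer, incompletely polarized or being extruded, with normally basolateral proteins accessible from above. Small junctional gaps and the insert rim could likewise offer contact with lateral membranes. Virus added apically could therefore infect without crossing an apical membrane.

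The barrier checks do not exclude this. Dextran exclusion averages over the insert and is unaffected by cells lying above a sealed layer. Continuous ZO-1 on sister inserts establishes general organization, but the signal comes from only one cell in 200. If just 2% of cells were superficial or unpolarized and a quarter of those became infected, they would supply the entire result.

Trypsinization then erases the distinction. Such cells would be live, single, EpCAM-positive, CD19-negative and truly infected. Agreement across three donors would not help, because the same seeding method could generate the same minority each time.

The plan can therefore support infection after apical exposure, but cannot yet justify a project on apical uptake. Before assigning the student, image intact exposed inserts by confocal microscopy for GFP, ZO-1, an apical marker and nuclei, as soon as GFP is detectable and at 48 hours. Commit the student only if positive cells lie predominantly within the polarized layer, with complete junctional rings and away from piles, gaps and edges.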